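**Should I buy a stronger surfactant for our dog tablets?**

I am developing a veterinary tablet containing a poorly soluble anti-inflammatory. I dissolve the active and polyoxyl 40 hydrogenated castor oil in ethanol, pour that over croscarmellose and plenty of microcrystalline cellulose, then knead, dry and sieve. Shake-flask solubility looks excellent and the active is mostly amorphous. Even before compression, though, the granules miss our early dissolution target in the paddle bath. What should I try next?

**Best answer**

Try moving the microcrystalline cellulose (MCC) to the end before buying anything. An amorphous, readily solubilised active can still come out of granules slowly. Having MCC there during drying sometimes hinders release and sometimes helps it, compared with just mixing powders. For ezetimibe, adding it afterwards can roughly double early dissolution, whereas piling on surfactant does next to nothing.

For each part of active, use 0.25–0.75 parts of your surfactant and as little ethanol as possible. Work that into 2.5 parts croscarmellose, give it a day at 40 °C and screen to 0.3–0.85 mm. Now mix in dry MCC until it flows, which may take around ten parts.

Labs do not all see the same effect, and this recipe is only established for that one drug. Put three samples through your bath: the new powder, a plain dry blend, and exactly the new composition made your old way. Keep the dose and granule cut equal, and compare them at ten minutes. Confirm the winner again after tableting.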